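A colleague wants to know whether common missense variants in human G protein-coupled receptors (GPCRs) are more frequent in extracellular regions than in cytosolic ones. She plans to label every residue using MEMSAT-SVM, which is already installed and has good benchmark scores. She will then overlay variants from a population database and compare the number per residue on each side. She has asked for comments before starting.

A topology predictor can be accurate across proteins in general and poor within one family. MEMSAT-SVM itself misses the expected seven helices in about half of one human GPCR set, at least as one pipeline runs it. Skipping or adding a helix can reverse the inside and outside labels over a long stretch, mixing the very categories she wants to compare.

The main revision is to take those labels from Swiss-Prot or from CCTOP, which combines predictors under experimental constraints. She should inspect unusual counts and also check orientation, which the count alone cannot confirm.

Her installation might do better, since findings on GPCR predictors vary among groups. To find out, she can run it alongside HMMTOP and TMHMM on some 50 full-length receptors with secure counts, sampling every large subfamily. Matching about nine in ten with no weak subfamily would justify using it to count helices in unannotated receptors. Errors that survive a check of settings, trimming and parsing would rule it out.

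I recommend proceeding with the variant comparison using Swiss-Prot labels, supplemented by CCTOP.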